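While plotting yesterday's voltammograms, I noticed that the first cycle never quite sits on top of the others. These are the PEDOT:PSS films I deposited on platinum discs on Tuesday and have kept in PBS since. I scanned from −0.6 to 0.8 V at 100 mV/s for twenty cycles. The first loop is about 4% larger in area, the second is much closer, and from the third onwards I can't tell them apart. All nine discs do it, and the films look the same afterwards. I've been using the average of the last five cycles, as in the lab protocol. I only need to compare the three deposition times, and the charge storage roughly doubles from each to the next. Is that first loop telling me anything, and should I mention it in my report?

Nothing is wrong. The first sweep starts from the film's resting state in PBS, so it includes some one-off charge as the oxidation state and ion content adjust and oxygen near the surface is reduced. A 4% excess that disappears by the third cycle on all nine discs is ordinary conditioning. Degradation would keep shrinking the loops.

Keep averaging the last five cycles. The effect is tiny beside your twofold differences, and your average excludes it anyway.

One sentence in the methods is enough: "Films were cycled twenty times between −0.6 and 0.8 V at 100 mV/s; responses stabilised by cycle 3, and charge storage capacity was averaged over cycles 16 to 20." Name your reference electrode, and say whether you integrated the cathodic charge or the whole loop.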